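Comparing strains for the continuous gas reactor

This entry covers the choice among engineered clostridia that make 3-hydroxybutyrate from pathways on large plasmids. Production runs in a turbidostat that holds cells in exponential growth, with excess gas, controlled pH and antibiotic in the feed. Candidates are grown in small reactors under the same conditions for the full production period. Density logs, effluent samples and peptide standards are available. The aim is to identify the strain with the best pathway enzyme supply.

In batches that keep producing after growth slows, early enzyme levels can mislead. Strains may diverge by stationary phase, and plasmid expression can drop despite antibiotic, so a single harvest belongs at the start of the plateau. Our turbidostat cultures never reach that phase. Use ordinary exponential samples, which represent the producing cells.

1. Confirm that density and dilution rate are steady, so that samples reflect operating conditions.
2. Sample three independent cultures per strain at the same run age, with matched pH and antibiotic exposure, so that differences can be attributed to the strains.
3. Chill 15–50 mL, spin at 4,000 × g for 10 minutes at 4 °C, and freeze the pellet at −80 °C to preserve its proteins.
4. Measure enzymes against peptide standards as nanograms per microgram of soluble protein. Report operon sums alongside the pathway total, because the total can obscure a poorly expressed operon.
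5. Compare the ranking with product output in the effluent. Output decides any conflict, because it is the purpose of the process.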